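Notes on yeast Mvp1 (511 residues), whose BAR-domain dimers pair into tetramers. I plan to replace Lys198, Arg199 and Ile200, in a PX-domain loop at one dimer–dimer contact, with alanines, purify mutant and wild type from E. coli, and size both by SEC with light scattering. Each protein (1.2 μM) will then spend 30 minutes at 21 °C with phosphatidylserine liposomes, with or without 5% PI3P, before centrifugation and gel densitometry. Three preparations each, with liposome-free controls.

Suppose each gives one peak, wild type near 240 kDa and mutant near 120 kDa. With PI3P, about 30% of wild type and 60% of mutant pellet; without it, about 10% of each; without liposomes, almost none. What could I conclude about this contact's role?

With a chain of about 60 kDa, I read the masses as a wild-type tetramer and a mutant dimer. Light scattering does not depend on shape, so this is a real change in subunit number. Subtracting the PI3P-free background, binding rises from about 20% to 50%.

Could three alanines have broken the tetramer by damaging the fold? The damage would have to separate the dimers while sparing everything else I measure. The mutant remains a single dimeric species, which argues for intact BAR domains. It does not pellet alone, and it still responds strongly to PI3P, which requires a working PX pocket. Misfolding should give aggregation, indiscriminate sticking or lost recognition, so I find it unlikely.

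Could the substitutions instead improve the loop's own contact with lipid? They would have to more than double specific binding. Yet I am removing two positive charges and a hydrophobic side chain, which should, if anything, weaken attraction to an acidic membrane. The unchanged 10% without PI3P also argues against added stickiness.

I also wonder whether wild type remains tetrameric at 1.2 μM, which may be below its concentration during sizing. Some dissociation is possible, but that would make the proteins more alike and shrink the difference. Both assays contain the same number of chains, and densitometry counts chains, so having twice as many mutant particles does not itself double the fraction pelleted.

I would conclude that this loop contact is needed for stable pairing of dimers into tetramers, but is dispensable for dimer formation and PI3P recognition. Disrupting it doubles total binding to PI3P liposomes, or raises PI3P-dependent binding about 2.5-fold. The likeliest reading is that tetramerisation restrains membrane binding, probably by masking lipid-binding surfaces. These data would not establish whether wild type splits into dimers on the membrane, or how much this restraint matters in yeast.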